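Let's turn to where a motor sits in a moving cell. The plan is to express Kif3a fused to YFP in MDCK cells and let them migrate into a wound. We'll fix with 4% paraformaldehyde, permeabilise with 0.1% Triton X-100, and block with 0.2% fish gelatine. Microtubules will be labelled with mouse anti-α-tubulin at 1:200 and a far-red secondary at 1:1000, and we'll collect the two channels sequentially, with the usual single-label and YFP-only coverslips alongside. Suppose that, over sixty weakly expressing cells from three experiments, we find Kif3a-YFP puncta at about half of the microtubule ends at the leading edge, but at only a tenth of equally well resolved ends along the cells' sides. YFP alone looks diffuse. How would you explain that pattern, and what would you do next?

The puncta are read through YFP's own fluorescence, so antibody binding should not create them, and sequential imaging with single-label controls covers bleed-through. Fixation and Triton could clump protein or expose a bound pool by removing soluble signal. To invent your result, though, they would have to favour front ends fivefold over side ends in the same cell while leaving YFP diffuse, which is unlikely.

Chance overlap is another possibility, since ends are easier to see in a thin lamella and puncta may crowd there. Your side ends are equally well resolved, however, and randomly placed puncta would have to blanket much of the edge to hit half its tips. Weak expression makes that improbable.

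I would read this as real, preferential accumulation of Kif3a-YFP at leading-edge microtubule ends, presumably plus ends. Kinesin-2 probably travels along front-directed microtubules and lingers at their tips, perhaps delivering cargo such as APC, although location alone does not establish function. Next, film it with a red EB1 or tubulin marker to see whether puncta arrive along the lattice, follow growing tips or dwell at paused ones. Then stain endogenous Kif3a, and use depletion and rescue to test its role in microtubule behaviour and migration.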